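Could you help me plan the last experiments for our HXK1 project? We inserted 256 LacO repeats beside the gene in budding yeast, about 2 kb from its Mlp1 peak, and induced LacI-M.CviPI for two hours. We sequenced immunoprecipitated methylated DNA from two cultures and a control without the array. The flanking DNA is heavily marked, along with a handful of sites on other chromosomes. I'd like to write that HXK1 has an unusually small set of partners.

First, rebuild the strain with the array 7–9 kb from that peak and no other Mlp1 peak closer. Your enzyme sits beside a pore anchor, which probably restricts its movement. Such placement can lower distant counts several-fold or even beyond tenfold while leaving the flanks heavily marked.

Next, process both strains identically and report each count with its anchor distance. If the list grows substantially, your handful probably represents only the closest partners. Insertion context may also matter, so try a second offset site if possible. Claim a small network only if it stays small after the move.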